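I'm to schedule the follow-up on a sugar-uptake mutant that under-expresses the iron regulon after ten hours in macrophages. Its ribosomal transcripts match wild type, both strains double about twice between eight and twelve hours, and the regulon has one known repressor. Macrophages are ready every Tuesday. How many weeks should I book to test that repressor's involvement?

I'd be reading a regulatory defect from a snapshot of abundance, and a pool can look normal when its supply has dwindled. Fly cells with slowed uptake and slowed release, for instance, can end up holding as much dye as controls. The equivalent here would be a quiescent mutant, keeping ordinary ribosomal transcript levels while unable to induce anything.

That requires bacteria that have shut down, though. Mine multiply at the wild-type pace right through the sampling time, so they must be making RNA and protein.

I'll go straight to deleting the repressor in both backgrounds, then measure a target transcript in all four strains, in culture and in macrophages. Once the strains exist, three independent macrophage batches means booking three weeks.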